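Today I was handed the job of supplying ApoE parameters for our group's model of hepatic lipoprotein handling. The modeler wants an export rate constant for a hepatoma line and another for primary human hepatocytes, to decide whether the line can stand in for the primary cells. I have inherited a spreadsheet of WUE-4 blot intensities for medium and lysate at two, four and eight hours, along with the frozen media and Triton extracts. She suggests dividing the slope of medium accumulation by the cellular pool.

I should remeasure the stored samples with and without neuraminidase, and fit the constants only to the digested values. Her calculation assumes that a molecule of ApoE gives the same signal wherever it came from. With WUE-4, sialylated molecules give less, even after electrophoresis in SDS. My numerator comes from the medium, where sialylation may be far heavier than in the cells, so the constant would come out low. The two cell types may also sialylate differently, and I could reject a perfectly good line for that reason alone. A straight time course would give me no warning.

Here is my order of work.

1. I will thaw every medium and extract and draw two equal aliquots. Leftovers already in loading buffer are unsuitable because SDS can inactivate the enzyme.
2. One aliquot gets broad-specificity neuraminidase and its partner gets buffer. Both spend an hour at 37°C.
3. I will run partners together, with a shared reference sample to link gels, an enzyme-only control and a fresh dilution series for linearity.
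4. I will look for the upper bands to drop into the faster band, and make sure a larger enzyme dose yields nothing more.
5. From summed bands, I will calculate G = digested / mock for each sample.
6. I will scale digested signals to whole cultures and, provided accumulation is linear and the cellular pool steady, calculate k = medium slope / cellular pool.

If the gains hold steady over time, this amounts to multiplying the mock-based constant by G(medium) / G(lysate) for each cell type. I cannot borrow those gains, since the evidence is sparse and no general factor exists.

Before we decide about the line, I want the decisive samples checked by mass spectrometry of unglycosylated peptides. I must also tell her that k describes net export, because digestion does nothing to separate release from reuptake and degradation.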